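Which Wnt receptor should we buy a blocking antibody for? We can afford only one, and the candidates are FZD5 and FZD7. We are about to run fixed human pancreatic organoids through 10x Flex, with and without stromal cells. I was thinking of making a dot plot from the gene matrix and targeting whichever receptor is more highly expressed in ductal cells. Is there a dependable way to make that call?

Best answer: Confirm the ranking with another assay before buying. Flex sums each gene's probes, and in these cultures a single probe can carry nearly the whole count. Your plot could rank the receptors differently from their true abundance.

Start with the raw probe-by-barcode matrix. If both genes are well detected, pool each probe by cell type and sample, and compare totals and normalized fold changes between conditions. Agreeing fold changes let you keep the sums for each receptor's response to stroma. Conflicts beyond replicate scatter, probes too sparse to judge, or signal clearly above ambient in cells that should be negative need outside validation.

Is there a guaranteed computational fix? No. You can drop probes whose mean raw count across all cells is below 20% of their gene's best, average the rest per cell, and normalize. That is workable, but has not been shown to beat summing. Neither filtering nor balanced probes ensures that two genes are detected equally.

Measure both transcripts in sorted ductal cells by digital PCR or calibrated qPCR, and order on that result.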